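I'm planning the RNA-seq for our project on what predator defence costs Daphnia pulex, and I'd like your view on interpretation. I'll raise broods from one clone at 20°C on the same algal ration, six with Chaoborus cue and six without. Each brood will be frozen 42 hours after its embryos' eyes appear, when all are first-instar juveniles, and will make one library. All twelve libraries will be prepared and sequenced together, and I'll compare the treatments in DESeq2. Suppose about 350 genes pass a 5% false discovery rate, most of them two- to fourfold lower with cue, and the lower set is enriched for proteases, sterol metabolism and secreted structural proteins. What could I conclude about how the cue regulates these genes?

Six independent broods per treatment, from one clone at one temperature and ration, make a sound comparison. Genotype is controlled, joint processing limits batch effects, and each library is a true replicate. Hundreds of two- to fourfold changes are unlikely to be noise, and 350 genes are too few to seriously distort DESeq2 normalisation. I would believe the abundance differences.

Their cause depends on what the sampling matches. Freezing 42 hours after eye appearance matches elapsed time, and all the animals are in the first instar. However, an instar spans a moult cycle, during which expression changes sharply. If the cue alters developmental rate or instar length by a few hours, the groups will be frozen at different distances from their next moult.

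The enriched functions make that possibility concrete. Secreted structural proteins build the new cuticle, proteases digest the old one, and sterol metabolism supplies moulting hormone. Catching cue-exposed animals slightly before or after that wave could lower all three together, even if the wave itself were unchanged. Replication would not help, because every treated brood would share the offset.

Reduced feeding could also lower proteases and sterol handling, though it explains the structural proteins less readily. Real cuticle remodelling is plausible, since the defence involves neckteeth, but a single time point cannot distinguish a smaller expression peak from a displaced one. Lower transcript levels also do not by themselves demonstrate a cost.

I would conclude only that these transcripts are less abundant with cue at this age, with shifted moult timing as my working explanation. Before claiming repression, I would run one short time course of representative genes across the first instar in both treatments, aligned to moults observed in siblings. A timing effect should vanish on alignment, while regulation beyond timing should persist. I am sure the present design cannot separate these, and only moderately confident that timing explains most of the list.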